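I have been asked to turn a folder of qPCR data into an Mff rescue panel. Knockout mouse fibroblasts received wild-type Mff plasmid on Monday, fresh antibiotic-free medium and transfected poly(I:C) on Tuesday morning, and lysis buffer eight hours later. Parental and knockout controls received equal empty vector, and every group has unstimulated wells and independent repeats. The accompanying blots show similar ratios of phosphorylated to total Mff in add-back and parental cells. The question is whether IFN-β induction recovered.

Is there any reason to distrust a wild-type add-back here? I would worry if these cells had been grown into a stable, drug-selected line. Mff can then become excessively phosphorylated at serine 146, its AMPK site, and fail to support interferon induction despite good expression and restored fission. These cells had the plasmid for only a day, without selection, and their phosphorylation matches the parental cells. That problem is absent, so I can analyze the experiment as it stands.

For each sample, I will subtract the reference gene's Ct from the IFN-β Ct to get ΔCt. Subtracting the stimulated parental ΔCt from the same repeat gives ΔΔCt, and relative expression is 2^(−ΔΔCt), provided both assays amplify efficiently. I will plot the unstimulated wells too, so that any response to plasmid DNA is visible.

My main comparison is stimulated add-back against stimulated empty-vector knockout, using ΔCt values from the independent repeats. If the add-back consistently expresses more IFN-β, I will report rescue and state how closely it approaches the parental response.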